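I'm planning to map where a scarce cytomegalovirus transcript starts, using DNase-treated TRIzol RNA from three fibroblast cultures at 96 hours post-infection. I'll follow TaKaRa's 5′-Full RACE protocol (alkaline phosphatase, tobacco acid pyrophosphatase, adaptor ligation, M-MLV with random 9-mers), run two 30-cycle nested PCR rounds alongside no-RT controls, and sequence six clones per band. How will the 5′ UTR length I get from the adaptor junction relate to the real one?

The first thing I'd weigh is whether the adaptor could join broken RNA, making a breakpoint look like a start site. Cultures at 96 hours will contain decay fragments, and 60 cycles can recover very rare molecules. However, ligation needs a 5′ phosphate. The phosphatase removes those already present, and the pyrophosphatase then exposes new ones on capped RNA. Later breaks from metal-catalysed hydrolysis or common RNases leave 5′ hydroxyls, which cannot ligate. To mislead you, fragments that escaped dephosphorylation would have to rival the capped molecules and end at the same position in independent cultures. An occasional stray clone is plausible, but a reproducible false start is unlikely. Your no-RT controls don't test this, so include the kit's minus-pyrophosphatase reaction, in which a true cap-dependent band should disappear.

The other concern is which ends you sample. Late cytomegalovirus transcription produces overlapping RNAs, and nested PCR favours short products from what may be only a few templates. You could therefore miss a distant upstream start, and six clones from one band may all descend from one molecule. That limits claims about which start predominates, but it doesn't move the junctions you recover. Reverse transcription that stops early never reaches the adaptor, so it costs you product without shortening the apparent UTR.

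I'd expect your measured length to match the real 5′ UTR of the transcript you amplify, to the nucleotide or within the few bases over which initiation naturally varies. Take the first base after the adaptor as +1 and count up to the start codon along the cDNA, checking the genome alignment for introns. Accept cap-dependent junctions that recur across the three cultures, report tight clusters as a range, and treat isolated shorter clones as unconfirmed.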